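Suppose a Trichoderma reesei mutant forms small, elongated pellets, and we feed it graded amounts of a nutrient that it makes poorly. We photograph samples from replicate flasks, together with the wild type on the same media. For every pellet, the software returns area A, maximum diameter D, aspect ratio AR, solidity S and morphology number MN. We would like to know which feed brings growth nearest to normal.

Begin with the silhouette. Its convex hull is approximately an ellipse with axes D and D/AR. Solidity is the filled fraction of that hull, so A ≈ SπD²/(4AR).

Substituting into MN = 2√A × S / (√π × D × AR) gives MN ≈ (S/AR)^1.5.

Diameter has vanished, so recovery of size is invisible. Moreover, multiplying both S and AR by 0.9 changes nothing.

Growth can produce just that pairing. Evenly stunted hyphae make a smooth boundary. If normal hyphae reappear in places, they stretch the hull across empty space, reducing S while the pellet rounds up and AR declines. MN then stands still during real improvement.

It follows that we must keep the variables apart. For each feed, subtract the wild type's diameter, AR and pelleted percentage (100 × pellet area / total fungal area) from the mutant's, taking uncertainty from variation between flasks. Favour the smallest absolute gaps and state any conflicts.

The algebra is general, but the biological explanation comes from limited observations in Aspergillus niger. Inspect the Trichoderma edges for outgrowth, injury or tracing errors before letting S influence the ranking.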